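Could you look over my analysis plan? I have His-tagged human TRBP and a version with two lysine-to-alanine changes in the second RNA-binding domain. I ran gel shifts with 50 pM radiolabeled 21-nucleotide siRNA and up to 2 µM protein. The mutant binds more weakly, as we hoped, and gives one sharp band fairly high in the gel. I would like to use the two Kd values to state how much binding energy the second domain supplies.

Size both proteins' RNA complexes by gel filtration first, using at least three protein concentrations across each binding transition, plus RNA-only and protein-only controls. Disabling a TRBP domain can weaken binding while enlarging the complex, apparently by multimerization, so your sharp band may contain several proteins. Mass that climbs with concentration points to multimers.

Assign ΔΔG = RT ln[Kd(mutant)/Kd(wild type)] to the second domain only if the stoichiometries match. If they differ, report apparent Kd values with sizes, and cross-check with a deletion you have confirmed is monomeric.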